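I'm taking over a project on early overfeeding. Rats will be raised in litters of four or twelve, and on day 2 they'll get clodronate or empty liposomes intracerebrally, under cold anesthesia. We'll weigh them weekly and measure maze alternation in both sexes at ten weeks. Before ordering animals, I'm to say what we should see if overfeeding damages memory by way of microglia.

What will my comparison of litter sizes actually measure? It will be overfeeding in a brain that has also had foreign material to clear. Wherever the carrier engages the same machinery as the exposure, the exposure's apparent effect may depend on the carrier. Disable the machinery, and their shared effect goes too.

Microglia take up liposomes with or without drug, and there is modest evidence that empty ones change them in two-day-old rats. Nothing I know establishes an interaction with nutrition. But if there is one, overfed vehicle rats will alternate poorly, overfed clodronate rats will look fine, and I'll blame extra milk for something that required our injection as well. That is also the pattern I'd expect if the hypothesis were true, so predicting it settles little.

I'll order enough animals to add saline and uninjected groups at both litter sizes. For each sex and treatment, I'll subtract the large-litter mean from the small-litter mean and put confidence intervals on the contrasts between treatments. If only the empty liposome rats show a gap, I'll suspect the particles. If saline rats share it and uninjected rats don't, I'll suspect the cold or the needle. My forecast under the hypothesis is a gap of about equal size in all three, which clodronate narrows.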